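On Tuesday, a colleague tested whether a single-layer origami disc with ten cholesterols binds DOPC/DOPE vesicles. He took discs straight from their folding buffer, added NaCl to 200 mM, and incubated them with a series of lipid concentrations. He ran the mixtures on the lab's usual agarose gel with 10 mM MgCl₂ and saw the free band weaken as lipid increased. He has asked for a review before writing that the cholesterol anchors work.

The conclusion is premature, because magnesium bridging between DNA and lipid headgroups can produce the same pattern. His added NaCl does not exclude this. Sodium disperses after loading, leaving the discs and vesicles exposed to the magnesium in the running buffer.

The essential correction is to eliminate magnesium at every stage, including electrophoresis. He should replace the folding buffer with 50 mM HEPES, 500 mM NaCl, pH 7.6, through five washes in a 100 kDa spin filter, and make fresh vesicles in it. The high salt should keep the discs folded. Both the 1.5% gel and the tank need 0.5× TAE without magnesium, and the run should sit in ice water for 90 minutes at about 65 V.

Because other groups have had mixed outcomes, he should inspect the discs by AFM and run cholesterol-free discs with zero and 500 µM lipid. If those stay unshifted while anchored discs shift progressively, his claim stands. Repeating that control with 10 mM MgCl₂ in the sample, gel and tank would estimate the size of the artifact.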